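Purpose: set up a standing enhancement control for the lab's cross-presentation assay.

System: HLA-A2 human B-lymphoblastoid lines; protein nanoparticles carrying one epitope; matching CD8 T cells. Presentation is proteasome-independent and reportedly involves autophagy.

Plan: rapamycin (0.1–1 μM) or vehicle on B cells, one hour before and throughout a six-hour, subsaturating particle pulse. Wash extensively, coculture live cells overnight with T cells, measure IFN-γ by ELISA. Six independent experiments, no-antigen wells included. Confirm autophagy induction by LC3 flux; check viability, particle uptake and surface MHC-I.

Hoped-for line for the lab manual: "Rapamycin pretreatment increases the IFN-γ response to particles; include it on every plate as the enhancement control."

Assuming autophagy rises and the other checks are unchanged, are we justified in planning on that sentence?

The design covers several ordinary sources of error. A subsaturating pulse leaves room for enhancement, no-antigen wells reveal background responses to the B cells, and unchanged viability, uptake and surface MHC-I would exclude the simplest alternative explanations. LC3 flux would show that the drug acted. It would not show that autophagy limits presentation, however, since a pathway can be required without more of it producing more peptide.

The readout also depends on the T cells, and the plan relies on washing to keep rapamycin away from them. Washing clears the medium, but rapamycin is very lipophilic and binds abundant intracellular FKBP12. After seven hours of loading, live B cells are likely to carry a reservoir into the coculture and release it overnight. The drug acts at around 1 nM, a hundred to a thousand times below the loading concentration, so at comparable volumes and cell densities, carrying over just 0.1–1% of the dose could be enough. Extensive washing cannot be assumed to prevent that.

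Inhibiting mTOR in T cells can reduce IFN-γ production, which opposes the intended effect. Established effector cells may be fairly resistant, so the size of any suppression is uncertain. Still, presentation could improve while the ELISA signal stays flat or falls, and every listed check would pass, because none measures T-cell responsiveness. Six experiments would simply repeat the same exposure. Even a net increase might vary with cell ratio, washing and T-cell batch, which is a poor property in a control used to judge every plate.

The lab is therefore not yet justified in planning on that sentence. I would run the experiment as a pilot with one added carryover test. Mix washed, antigen-free B cells, treated with rapamycin or vehicle and used at the usual number, into cocultures of T cells and untreated B cells bearing a subsaturating dose of the minimal peptide. Presentation then starts out identical, so a lower response with the treated bystanders would point to transferred suppression. Rapamycin should enter the manual only if a dose reproducibly increases the particle response while leaving that test unchanged.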